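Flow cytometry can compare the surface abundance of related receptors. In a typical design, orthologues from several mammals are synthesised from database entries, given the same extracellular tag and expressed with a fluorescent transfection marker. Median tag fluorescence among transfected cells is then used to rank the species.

Such a ranking inherits every error in the entries, however similar the constructs. For example, RefSeq rhesus lymphocryptovirus gH has an intact reading frame, yet an apparent misassembly near residue 614 eliminates a cysteine and sharply lowers expression.

Before ranking, align each receptor with an independently sequenced copy and several homologues. Inspect individual differences, because five wrong residues in 700 still give over 99% identity. Rebuild wherever independent reads and conservation both contradict the entry, then stain both versions together. One known case cannot predict the effect in another protein.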